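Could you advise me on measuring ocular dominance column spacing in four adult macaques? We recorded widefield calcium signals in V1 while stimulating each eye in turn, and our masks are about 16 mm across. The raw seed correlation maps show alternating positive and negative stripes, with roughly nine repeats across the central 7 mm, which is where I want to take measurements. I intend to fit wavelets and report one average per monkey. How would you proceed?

A hurried wavelet analysis can mistake the outline of a mask for column spacing, but that happens when the map is a broad plateau with little repeating structure. In that case, you would need to fit a uniform map inside each mask and test your estimates against it. Your raw maps have about nine obvious repeats, and your measurement area lies over 4 mm from the border. The stripes will determine the fit, so go ahead as you intended.

1. Compute correlation maps from a grid of seeds in the central area, keeping any spatial filtering broad.
2. Apply Morlet wavelets with k = 7 at 24 orientations. Nine repeats in 7 mm implies a period near 0.8 mm, so search from 0.5 to 1.2 mm in 0.005 mm steps.
3. Take the best wavelength at each central location, then average over locations and seeds for each monkey.
4. Report the four values with their mean and confidence interval.

In your methods, state that one wavelength spans a left-eye stripe and a right-eye stripe together.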